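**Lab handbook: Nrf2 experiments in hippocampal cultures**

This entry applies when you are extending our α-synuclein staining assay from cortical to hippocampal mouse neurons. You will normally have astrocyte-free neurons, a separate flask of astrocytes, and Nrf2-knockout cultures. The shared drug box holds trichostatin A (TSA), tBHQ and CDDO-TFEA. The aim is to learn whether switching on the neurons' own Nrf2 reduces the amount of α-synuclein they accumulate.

1. Do not default to tBHQ. In de-repressed cortical neurons it can turn on Nrf2 targets without reducing α-synuclein, perhaps because the oxidative stress it causes undoes the gain. Hippocampal neurons need their own check.
2. Expose each cell type for 8 hours to 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA. The ranges differ because CDDO-TFEA is far more potent.
3. Read Srxn1 in astrocytes, since neurons that repress Nrf2 cannot report activation.
4. Read Jun in neurons and count survivors at 24–48 hours, since target genes do not reveal harm.
5. At equal Srxn1 induction, keep an effective dose that causes no Jun rise or death. This is the decisive step, and it should favour nanomolar CDDO-TFEA.
6. Give 1 µM TSA for 8 hours, then your activator for 24 hours. Check Nrf2, Hmox1 and Nqo1 transcripts to confirm that both drugs worked.
7. Stain alongside vehicle, single-drug and knockout controls, so that any reduction can be assigned to Nrf2.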